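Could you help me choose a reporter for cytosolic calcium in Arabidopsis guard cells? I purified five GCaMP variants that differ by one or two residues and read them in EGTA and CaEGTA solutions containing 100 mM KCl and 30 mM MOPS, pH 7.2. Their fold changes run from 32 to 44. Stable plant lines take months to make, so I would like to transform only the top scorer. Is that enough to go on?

Millimolar magnesium can brighten a calcium-free GCaMP severalfold while leaving its saturated fluorescence unchanged, and one mutation can greatly alter that effect. Cytosol contains magnesium and your buffers do not, so your five similar scores could conceal very different sensors. Keep them all until you have remeasured.

Read each protein at matched concentration and cytosolic pH, calcium-free and saturated, both with and without 1 mM free Mg²⁺. Allow for chelation when calculating free ions. Rank by R = Fsaturated/Fcalcium-free with magnesium, and check that the order holds from 0.5 to 2 mM.

Next, titrate calcium with magnesium present to obtain Kd and the Hill coefficient n. At resting calcium c, activation is θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1. Check saturated brightness too, since a wide range can belong to a dim protein.

The evidence comes from few sensors, and gains may not carry over to plants. Express the finalists transiently in guard cells and compare ionomycin and physiological responses before making lines.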